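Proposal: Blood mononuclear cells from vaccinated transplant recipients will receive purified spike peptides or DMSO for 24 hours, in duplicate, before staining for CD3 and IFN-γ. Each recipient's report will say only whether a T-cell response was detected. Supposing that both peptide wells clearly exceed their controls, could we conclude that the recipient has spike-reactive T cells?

Review: I paused over the reliance on a single identifier, because unrelated populations can share one and swell a count. A PCR pattern used to identify one Listeria serotype, for instance, also turns up in strains of others. In day-long peptide cultures, IFN-γ from specific T cells induces IFN-γ in MAIT, γδ and NK cells, and their signal survives both DMSO subtraction and CD69 gating. Measuring a frequency would require excluding them or stopping at about eight hours.

To mislead you, however, those extra cells would have to change what you report, which is only detection. They may well be most of your positive events, but they respond because true spike-reactive cells responded first. A clear excess over DMSO therefore supports your conclusion. Run the assay as written, and report such recipients as having a detectable response.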